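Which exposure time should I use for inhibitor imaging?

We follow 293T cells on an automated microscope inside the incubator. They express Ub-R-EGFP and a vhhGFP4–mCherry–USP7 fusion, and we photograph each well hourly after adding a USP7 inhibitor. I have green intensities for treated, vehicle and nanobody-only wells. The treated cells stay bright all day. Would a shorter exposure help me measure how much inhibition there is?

Best answer: Unless your pixels are saturated, change the nanobody. Tightly tethered USP7 can protect this reporter almost fully without catalysis, so inhibited cells stay bright on any instrument. Nanobody-only wells underestimate that background.

Weaken vhhGFP4 with R35Q, at the arginine just before the conserved framework 2 tryptophan. This preserves useful recruitment while making fluorescence depend on catalysis again. Image active and catalytically dead USP7 on the new tether. You want bright active cells, dim dead-enzyme cells, and fading with a validated inhibitor such as FT671. Then repeat your time course.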